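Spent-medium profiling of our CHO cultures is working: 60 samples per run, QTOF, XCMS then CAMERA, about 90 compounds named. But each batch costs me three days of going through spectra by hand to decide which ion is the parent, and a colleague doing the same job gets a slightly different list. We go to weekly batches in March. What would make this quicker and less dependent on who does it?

Stop rediscovering the same compounds every batch. Your medium and cells change little, so turn the 90 names into a fixed target list and extract those ions directly. Once that is set up, review should take a few hours.

Sit down once with your colleague and settle the differences between your lists. For each compound, record the formula, retention time, one quantifier ion, a confirming ion, and its known adducts and in-source fragments. Choose the quantifier for being clean, reproducible and unsaturated, even if it isn't the protonated molecule. Resolve disputes with standards, which are cheap for most medium components.

Load the list into Skyline, which is free and shows each compound across all 60 samples. Start with about 10 ppm and a retention window of 0.2 to 0.3 minutes either side, wider for HILIC. If you prefer to stay in R, chromPeaks filtering or manualChromPeaks in XCMS can do the same job, though checking integrations is less convenient.

Run a standard mix, fresh medium and a blank with each batch, plus a pooled QC every 8 to 10 injections. Freeze a large supply of single-use QC aliquots now, so that the same material links every week. Inspect only compounds that fail written rules, such as QC CV above 20%, mass error above 5 ppm, or a shifted retention time or ion ratio.

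Keep XCMS and CAMERA for finding new compounds, perhaps monthly. CAMERA needs two related ions to infer a mass, so check that your listed adducts reach the peak table. On TripleTOF data, and possibly other QTOFs reporting low intensities, centWave's default prefilter can discard them. If they are missing, try prefilter = c(0, 0), which is slower, then tighten it as far as those ions survive. If they are picked but grouped apart, lower the groupCorr cutoff.

Remove features already explained by your list, and examine only those that change with the culture. For these, findMAIN in the InterpretMSSpectrum package ranks parent ion candidates consistently, and RAMClustR is worth trying if CAMERA's grouping is the weak point. Add each confirmed compound to the list under a new version number.

Before March, both of you should process one old batch independently this way. Any remaining disagreement shows you which rule needs tightening.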